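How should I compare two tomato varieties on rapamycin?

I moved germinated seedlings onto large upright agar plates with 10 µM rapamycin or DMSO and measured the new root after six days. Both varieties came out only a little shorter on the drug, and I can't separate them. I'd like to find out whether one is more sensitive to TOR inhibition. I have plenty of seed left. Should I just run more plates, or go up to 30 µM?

First find out when the drug is acting. In Arabidopsis on agar, inhibition at your dose can vanish after a day or two. Four further days of normal growth would hide about two thirds of the effect. Precipitation may be responsible, so 30 µM might only add solids. The evidence is sparse and tomato may differ, but you can check as follows.

1. Pour fresh plates and store them in the dark. Keep DMSO equal throughout, say 0.1%, and give each variety its own replicate solvent plates.
2. Include plates with AZD-8055, a stable TOR inhibitor. About 0.6 µM halves Arabidopsis root growth, which gives you a starting dose.
3. **Mark every tip on the plate's back at transfer and every 24 hours for six days.** Look for precipitate each time.
4. Scan with a ruler at the end and trace the root between neighbouring marks.
5. **For each variety and day, calculate R = mean treated increment / mean DMSO increment.** Don't use running totals, because an early deficit stays in them after growth has recovered.
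6. Plot R by day, with error bars based on replicate plates.
7. Treat this run as a pilot and choose one window for both varieties. **If R heads back towards 1, compare them during the early inhibition**, probably days one and two. If it drops to a lasting plateau, use the plateau or total growth.
8. Repeat, and test the variety-by-treatment interaction on log growth in that window, accounting for plate. Present the full curves and state recovery time separately.

If roots recover on rapamycin but remain slow on AZD-8055, suspect a problem with the compound, and don't conclude that they are resistant.

Before claiming different TOR sensitivity, run AZD-8055 at roughly 0.03–10 µM and compare the concentrations that halve growth. You will still need rapamycin for any question about FKBP12, since AZD-8055 does not require that protein.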